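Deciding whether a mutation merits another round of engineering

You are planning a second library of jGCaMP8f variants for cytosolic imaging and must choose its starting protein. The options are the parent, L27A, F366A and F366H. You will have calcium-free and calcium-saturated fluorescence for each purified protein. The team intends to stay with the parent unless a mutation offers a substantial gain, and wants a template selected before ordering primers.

A quick assay in standard EGTA buffer may tell you to keep the parent when an F366 mutant deserves the place. That buffer lacks magnesium, which cytosol contains. Adding 2 mM MgCl₂ makes calcium-free jGCaMP8f brighter without altering its saturated signal, costing it roughly three quarters of its range. L27A has much the same weakness, whereas F366A and F366H lose far less. The ranking hardly moves, but the margins grow, and your decision depends on a margin.

What to do

1. Put magnesium in the assay. Use 50 mM HEPES, 100 mM KCl, 5 mM EGTA and 2 mM MgCl₂, at pH 7.5 and 20°C.
2. Bring all four proteins to the same concentration, between 0.5 and 1 μM, and measure fluorescence.
3. Add CaCl₂ to saturation without letting the pH shift, and measure again.
4. Calculate range as saturated divided by calcium-free fluorescence. Shortlist on each mutant's range relative to the parent's.
5. Weigh saturated brightness separately. Building on F366H means starting with less than half the parent's output.
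6. Express the shortlisted proteins, the parent and an established sensor such as GCaMP6f in the target cells. Compare responses to a physiological stimulus and to 2–10 μM ionomycin, bearing in mind that some cells do not respond to ionomycin.

If the cells disagree with the plate

This need not indicate a faulty assay. Expect F366H to lead its parent severalfold in HEK293T cells, but only about twofold in ATP-stimulated primary endothelial cells (HUVEC), and hardly at all in HUVEC given ionomycin. Reduced magnesium sensitivity may explain its cellular advantage, though calcium affinity, resting activation or pH sensitivity could do so instead. Avoid designing the whole library around one of those explanations.

Order primers for the template that does best in the target cells, and keep magnesium in the buffer when screening its descendants.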